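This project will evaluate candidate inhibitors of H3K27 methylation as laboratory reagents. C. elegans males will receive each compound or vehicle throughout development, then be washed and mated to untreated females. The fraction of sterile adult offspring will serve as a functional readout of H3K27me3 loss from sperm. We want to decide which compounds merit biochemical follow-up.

The usual approach would use any convenient females at 20 °C and discard compounds that leave offspring fertile. That could discard even a perfect inhibitor, because sterility from unmarked sperm reportedly requires mothers combining mes-3/+ with homozygous fem-2(ts).

Our mothers will therefore be mes-3(bn35)/hT2-GFP; fem-2(b245ts). We will shift L4s from 15 °C to 24 °C and select GFP-positive daughters that yield no self-progeny. Fathers, matings and offspring will stay at 15 °C. Heterozygous males from this stock will receive compound or vehicle, and their untreated homozygous brothers will be positive controls.

A batch will count only if positive-control offspring are mostly sterile and vehicle offspring mostly fertile. Failure will prompt checks of maternal genotype and temperature first, since a zygotic mes-3 copy protects only modestly.

Within each offspring genotype, we will subtract the vehicle sterile fraction from the treated fraction, across at least three independent experiments. Hits will require staining to confirm mark loss.

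Because the background requirement is poorly characterized, substitutions will need side-by-side validation. Conclusions will specify these mothers and temperatures.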